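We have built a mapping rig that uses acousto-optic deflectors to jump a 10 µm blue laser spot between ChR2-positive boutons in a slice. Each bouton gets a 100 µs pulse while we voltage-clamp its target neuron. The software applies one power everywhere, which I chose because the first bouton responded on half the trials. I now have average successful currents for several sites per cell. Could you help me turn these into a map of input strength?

A map drawn from those averages could label ordinary synapses as weak simply because they were barely stimulated. Near threshold, a terminal can give late, erratically timed currents the size of miniatures, roughly 40% of its unitary response. The suspected cause is slow depolarization that admits too little calcium. The energy needed can differ about twentyfold between sites, probably with depth and expression, so your most important change is to give each bouton its own setting.

1. Park the beam on an isolated site. Step the energy, which is power multiplied by duration, upward from below threshold, with 80–100 trials per step.
2. Detect events for at least 10 ms after each pulse. Graph failure rate, success amplitude, latency and jitter (the standard deviation of latency) separately.
3. Fit a sigmoid to mean response against energy. Divide energies by the half-recruitment value when comparing boutons.
4. Store the lowest energy at which both success amplitude and failures have leveled off and timing is precise. A latency of 1–2 ms and jitter of 0.1–0.2 ms are rough guides, and some failures may persist. Extra light only widens the activated area once ChR2 saturates at the center.
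5. At that energy, deflect the beam sideways in 2 µm increments. The response should be gone within about 10 µm. Your isolation comes from this small spot, so you do not need minimal power.
6. Build the map from plateau successes alone. Growth just above threshold need not mean another fiber, but flag any second step beyond the plateau.
7. Compare the amplitudes with miniature and electrically evoked currents, then confirm that TTX abolishes the responses. Block by TTX does not establish that release was normal.

The evidence is limited and not all labs see this effect. Compare your original averages with the plateau values to learn how much it matters on your rig.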